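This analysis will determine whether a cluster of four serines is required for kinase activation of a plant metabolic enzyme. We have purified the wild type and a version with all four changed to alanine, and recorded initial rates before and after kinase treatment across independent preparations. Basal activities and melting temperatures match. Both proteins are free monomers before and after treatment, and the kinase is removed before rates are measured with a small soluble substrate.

We will compare the full mutant directly with wild type. Partial mutants would be needed up front if phosphorylation released the enzyme from a complex, because extra alanines might loosen attachment and conceal a defect. This enzyme is a free monomer throughout, so it has no attachment to loosen.

For each preparation, we will divide the treated rate by the untreated rate, then compare log ratios between proteins with confidence intervals. Lost activation will implicate the cluster. Equivalent activation will indicate that it is unnecessary in this assay.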